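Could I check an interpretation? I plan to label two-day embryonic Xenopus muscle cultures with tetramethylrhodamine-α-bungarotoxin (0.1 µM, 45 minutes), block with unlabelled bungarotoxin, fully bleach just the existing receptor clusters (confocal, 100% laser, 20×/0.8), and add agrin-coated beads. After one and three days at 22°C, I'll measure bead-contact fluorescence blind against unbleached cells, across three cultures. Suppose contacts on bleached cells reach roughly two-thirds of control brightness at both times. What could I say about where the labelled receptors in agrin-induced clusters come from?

Let's draw two labelled pools on the cell surface, one clustered and one diffuse. Bungarotoxin binds almost irreversibly, and receptors inserted later carry no dye. Once we bleach the clusters, fluorescence gathering at a bead must therefore come essentially from receptors that were outside them. Turnover dims both groups, so comparing at matched times largely cancels it.

Could the laser have damaged the clusters as well as darkening them? Excited dye generates reactive oxygen, which could disturb receptors and their scaffold. However, bleached receptors are invisible whether they stay or disperse, so dispersal alone wouldn't change our subtraction. To mislead us, the injury would have to cut recruitment of unbleached receptors at beads elsewhere by a third, and by a similar amount on days one and three. With short-lived reactive species and illumination confined to small patches, that seems unlikely. Normal accumulation of new receptors, labelled in a second colour, would confirm it.

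We also bleach some diffuse receptors in the beam's path. To explain the deficit, we would need to hit about a third of that pool, whereas tightly drawn regions cover only a small part of the membrane.

We can say that roughly two-thirds of the labelled receptors at agrin beads come from the previously unclustered pool, and roughly one-third, inferred from the missing signal, are recruited from existing clusters. These shares apply to receptors on the surface at labelling. They don't tell us how much new receptors contribute, or whether transfer occurs by lateral diffusion or recycling.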